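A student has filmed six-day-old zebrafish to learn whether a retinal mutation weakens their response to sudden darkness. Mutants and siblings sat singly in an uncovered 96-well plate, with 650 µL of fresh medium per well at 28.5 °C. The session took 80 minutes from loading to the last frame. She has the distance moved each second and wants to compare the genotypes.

Each trace reflects both the larva and the water around it. Evaporation removes water but leaves salt, so losing a fraction f multiplies concentration by 1/(1 − f). Over several days, refilling turns this into repeated swings, which is a reason to seal long recordings with optical film.

This session lasted only 80 minutes. Even assuming a 20% daily loss, f ≈ 0.20 × 80/1440, so salt rises about 1%. The uncovered plate is fine. Subtract each larva's baseline movement from its movement after darkness, using equal windows, and compare genotypes.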